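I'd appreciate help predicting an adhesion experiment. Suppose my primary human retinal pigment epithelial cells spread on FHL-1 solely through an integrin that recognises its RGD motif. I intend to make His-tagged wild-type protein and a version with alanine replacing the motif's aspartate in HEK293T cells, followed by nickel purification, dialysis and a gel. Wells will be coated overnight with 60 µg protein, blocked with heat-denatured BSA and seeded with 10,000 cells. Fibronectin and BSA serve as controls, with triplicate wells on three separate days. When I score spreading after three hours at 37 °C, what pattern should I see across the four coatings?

You should see many flattened, well-spread cells on fibronectin and wild-type FHL-1, probably with fibronectin ahead. On the alanine mutant and BSA, cells should be sparse and rounded.

The aspartate's carboxylate coordinates a metal ion in the integrin's binding site. Alanine cannot do this, so the mutant loses your cells' only route to spreading on FHL-1. Fibronectin confirms that the cells can spread, and BSA sets the background.

Could the mutant simply be misfolded? That is unlikely with one exposed residue changed in a protein built from seven separately folding, disulfide-stabilised domains, with every cysteine retained. You can reasonably attribute the lost spreading to the RGD motif.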